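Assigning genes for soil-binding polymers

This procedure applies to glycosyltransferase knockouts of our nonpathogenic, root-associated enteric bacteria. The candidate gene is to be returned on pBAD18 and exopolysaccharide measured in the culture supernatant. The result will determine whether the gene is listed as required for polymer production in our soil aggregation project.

1. Prepare minimal medium without glucose, because glucose represses the plasmid's promoter.

2. Grow the complemented knockout with no arabinose and with 0.2% (w/v), treating both as tests. Induction can conceal a correct assignment: Erwinia amylovora EAMY_2231 restores secretion uninduced, yet gives roughly mutant output induced. Whether our isolates do likewise is unknown.

3. Include knockout and wild type with empty vector in both media. These set the baseline and target. The uninduced construct cannot set the baseline, because it may already rescue.

4. If induced rescue is poor, grow wild type with gene or vector in both media, recording growth and polymer per cell density. A decrease in either with the induced gene, relative to induced vector, shows harm without identifying its cause. The induced failure then cannot exclude the gene.

5. Retain both conditions for other phenotypes, since some traits recover only on induction.

6. List the gene as confirmed if either condition rescues reproducibly. If neither does, leave the assignment open and try intermediate doses or the native promoter.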